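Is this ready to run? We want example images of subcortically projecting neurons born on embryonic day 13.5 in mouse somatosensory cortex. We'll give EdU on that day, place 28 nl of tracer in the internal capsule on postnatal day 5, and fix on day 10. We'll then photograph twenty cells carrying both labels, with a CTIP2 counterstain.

It resembles plans that go wrong by expecting one tool to mark an entire class. The mouse line TgHoxa3-Cre, for instance, skips part of a hindbrain segment that it supposedly covers, so neurons born there seem to come from elsewhere.

That trouble requires the cells of interest to lie in the gap. With your injection, the gap is the non-callosal cohort born on day 12.5. Calling those unlabelled cells intra-telencephalic can invert the birth order, which is why that class is identified by saturating the callosum before pruning.

Day 13.5, however, is exactly the cohort that small capsule injections label best, and each cell you photograph will carry its own evidence of projection. Go ahead with 28 nl on day 5 and collect your double-labelled examples.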